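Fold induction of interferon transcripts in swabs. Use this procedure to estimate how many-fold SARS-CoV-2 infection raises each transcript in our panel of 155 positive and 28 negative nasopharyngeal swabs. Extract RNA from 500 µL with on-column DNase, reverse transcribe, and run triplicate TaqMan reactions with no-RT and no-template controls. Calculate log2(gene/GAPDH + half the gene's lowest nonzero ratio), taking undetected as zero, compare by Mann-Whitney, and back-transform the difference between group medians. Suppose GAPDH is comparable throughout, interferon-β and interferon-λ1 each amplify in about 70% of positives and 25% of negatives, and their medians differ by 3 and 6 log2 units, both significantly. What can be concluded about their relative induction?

Let's find where each median falls. Among the positives, 70% amplify, so the median is a real measurement, though from the lower part of the detected range. Among the negatives, 75% are undetected, so the median is zero before transformation. Afterwards, it is simply the log of half that gene's lowest nonzero ratio.

We might worry that this mixture of zeros and measured values manufactures the group difference. Mann-Whitney uses ranks, however, and with ties handled properly, the zeros stay at the bottom whatever constant we add. With comparable GAPDH and clean controls, 70% against 25% detection is good evidence of a real difference.

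The fold changes are more fragile. Back-transforming gives 8 and 64, but each is just the positive median plus the constant, divided by the constant. Would that cancel when we compare genes? It wouldn't, because each gene has its own constant, set by assay sensitivity and one extreme swab. If interferon-λ1's lowest ratio happened to be eight times higher, its apparent induction would fall to about ninefold with no change in the typical swab. The true baselines are unmeasured and could easily differ by enough to erase or reverse the gap.

So we can conclude that both transcripts are elevated in infected swabs, but we cannot give either fold induction or say that interferon-λ1 is induced more strongly. We should report detection rates, rank tests and levels among detected samples, with detection limits. Comparing induction needs an assay sensitive enough to quantify most negatives.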